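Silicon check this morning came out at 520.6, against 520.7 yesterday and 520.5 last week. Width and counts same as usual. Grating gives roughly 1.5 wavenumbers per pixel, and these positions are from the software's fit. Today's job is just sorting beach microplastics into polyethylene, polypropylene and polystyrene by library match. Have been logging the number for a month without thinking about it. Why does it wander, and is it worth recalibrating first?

There's no need to recalibrate, so go ahead with the plastics. Your readings are all within 0.2 cm⁻¹ of the usual 520.7 reference, and the whole spread is about a seventh of a pixel. With width and counts unchanged, that's a healthy instrument.

The wander comes mostly from small room temperature changes, which shift the optics and laser wavelength slightly, along with how repeatably the grating returns to position. The fit also varies a little with noise and with where the peak falls between pixels. If you're curious, take ten spectra in a row to see how much is short-term scatter.

Polyethylene, polypropylene and polystyrene have such different band patterns that even a 1 or 2 cm⁻¹ error wouldn't confuse them. Poor matches on beach samples are much more likely to come from fluorescence, pigments or weathering. If you get one, shave the piece to expose a fresh surface, and turn the power down for dark fragments, which burn easily.

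Keep the log, taking the reading after the same warm-up each day. Unless your lab has its own limit, recalibrate when it's repeatedly more than about 0.5 cm⁻¹ off, and look into any steady trend or sudden change in width or counts.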